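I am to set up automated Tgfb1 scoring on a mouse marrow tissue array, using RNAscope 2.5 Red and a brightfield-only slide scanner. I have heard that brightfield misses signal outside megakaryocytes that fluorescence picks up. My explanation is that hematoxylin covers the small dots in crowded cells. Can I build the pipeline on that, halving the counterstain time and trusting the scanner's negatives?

I can't rely on that. Masking is one possible cause, but fluorescence may simply detect small deposits better, in which case paler nuclei would leave me still missing cells. What is known is that marrow Tgfb1 can look mostly megakaryocytic in brightfield while most cells show signal in fluorescence.

Either explanation leads to the same plan. I will use the scans for morphology and photograph the same cores through a TRITC/Cy3 filter on a widefield microscope. Expression calls will come from those images, judged against a matched dapB section at identical settings.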